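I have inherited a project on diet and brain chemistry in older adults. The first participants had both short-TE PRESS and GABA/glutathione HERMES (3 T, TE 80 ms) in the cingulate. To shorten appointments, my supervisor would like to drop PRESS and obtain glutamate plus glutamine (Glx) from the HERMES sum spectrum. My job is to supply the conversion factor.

I must keep PRESS unless our paired scans show a consistency intraclass correlation above about 0.75. Both sum and GABA-difference Glx tend to shuffle people's PRESS rankings, which no conversion factor repairs. The sum tempts me because nothing is discarded or subtracted, but I should expect its coefficient of variation across adults to be the higher one, and linewidth may influence it. Labs disagree on this, so I will also compute SD/mean for each estimate and correlate each with linewidth. Anyone lacking PRESS goes into a separate, exploratory analysis of difference Glx.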